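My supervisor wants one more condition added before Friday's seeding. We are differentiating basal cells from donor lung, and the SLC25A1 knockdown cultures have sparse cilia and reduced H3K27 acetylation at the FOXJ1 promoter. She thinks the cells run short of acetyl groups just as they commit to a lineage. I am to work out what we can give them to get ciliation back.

Getting citrate into the cytosol comes first. That means expressing SLC13A5, which these cells nearly lack, then splitting them into citrate-fed and unfed wells and checking cellular citrate. Three weeks after airlift, I expect the fed wells alone to regain some of their cilia.

I cannot treat all acetyl groups as interchangeable. Extra ACSS2 lifts overall acetyl-CoA, yet combined with acetate it tends to make this knockdown ciliate worse. The reason is unsettled, so I will replenish the route we interrupted and let ciliation tell me whether it worked.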